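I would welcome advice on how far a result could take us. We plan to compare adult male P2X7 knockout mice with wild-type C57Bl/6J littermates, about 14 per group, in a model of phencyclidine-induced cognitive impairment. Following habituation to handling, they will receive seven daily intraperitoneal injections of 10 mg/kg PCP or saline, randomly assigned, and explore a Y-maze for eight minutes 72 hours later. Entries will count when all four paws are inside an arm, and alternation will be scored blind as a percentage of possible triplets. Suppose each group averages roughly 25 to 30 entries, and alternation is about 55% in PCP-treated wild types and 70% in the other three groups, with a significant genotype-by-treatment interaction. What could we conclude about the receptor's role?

Alternation can fall because of sedation, hyperactivity or stereotyped movement as well as poorer working memory. Here, testing occurs 72 hours after dosing, when acute intoxication should have passed, and all groups make similar, adequate numbers of entries. A motor explanation is therefore unlikely. Since chance is about 50% when each move is to one of the other two arms, 55% represents a substantial impairment.

Apparent protection could also arise if knockouts already performed at floor. Their saline score of 70% matches the wild types and leaves ample room to fall, which disposes of that concern.

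Finally, the deletion is lifelong, so developmental adaptation, linked donor-strain genes or altered PCP exposure could contribute. Littermates control most background differences, and nothing given suggests a change in drug handling large enough to remove a 15-point deficit. These possibilities mainly limit claims about mechanism.

The significant interaction would support the conclusion that P2X7 is needed for the full alternation deficit caused by repeated PCP in male mice, while being dispensable for baseline performance. Deletion protects on this measure of spatial working memory. Identifying the cells involved, or showing that adult receptor blockade prevents or reverses the impairment, would require conditional deletion or antagonist experiments.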